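Synthetic DNA designs can enter a cloning reaction in equal amounts and come out on the plates with many rare or missing. Nobody knows exactly why. Picking more colonies helps little, because every pick comes from the same depleted population.

Transposon insertions in plants, located by PCR and sequencing, show similar unevenness. One end of an insertion may give abundant reads and the other none, probably because local sequence affects amplification and alignment. In both cases, the output reflects ease of recovery as well as what went in.

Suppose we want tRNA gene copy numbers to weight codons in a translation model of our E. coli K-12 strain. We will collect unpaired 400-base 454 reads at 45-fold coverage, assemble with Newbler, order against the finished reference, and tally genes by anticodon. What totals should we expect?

This tally also follows a step that favours some sequences, though the mechanism differs. The genes correspond to the designs, assembly to cloning, and extra reads to extra picks. Repeats longer than a read break contigs, so repeated tRNAs will read low and inflate the shares of isolated ones. Well-supplied codons could look starved.

Expect about 46 of the 86 genes, even with deeper sequencing. Contig-breaking tandem arrays tend to disappear entirely, leaving no representative, and most tRNAs in rRNA operons are also lost. Doubling the tallies cannot correct such uneven losses.

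1. List the reference tRNAs in rRNA operons and in repetitive arrays about a read long or longer.
2. Compare those loci with the contig breaks, and mark affected anticodons as unresolved.
3. Take provisional weights from the finished reference.
4. If strain-specific copy numbers matter, obtain reads that span the repeats.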